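When measuring Saccharomyces cerevisiae growth or chemical sensitivity in unshaken 96-well plates, it is natural to inoculate as thinly as for a shaken culture. A thousand founders per well give only about 3% counting error, so you might expect replicate curves to overlay. Instead, sparse inocula in YPD at 30 °C form separate microcolonies on the well floor within a day, and identically prepared wells give OD curves that disagree. Denser inocula form a uniform lawn and give highly reproducible curves.

Start log-phase cells at a final OD600 of about 0.01, based on a standard spectrophotometer reading, and use 200 µL per well. Density alone is not enough: at the same starting OD, smaller volumes give clumped cells and more variable curves, possibly because plate movement during reads sloshes cells toward the center and edges. The recommended conditions work in both YPD and SD, and one starting density serves for several strains and chemicals.

Uneven cell placement is the likely explanation for the scatter among sparse wells, but it isn't established, and those wells may also really differ in biomass. Don't assume that resuspending before a read will rescue a thin inoculum, or that a lawn is the only route to reproducible readings. The recommended density and volume work either way.

Leaving shaking off and reading every 30 minutes works well. Simple continuous or intermittent shaking clumps cells and scatters readings, though this is less certain. To add a chemical, one method that works is to combine 100 µL of cells with 100 µL of double-strength chemical and pipette gently three to six times, allowing for the twofold dilution of the cells.

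The same density and volume are the place to start in similar setups, but don't assume they carry over unchanged to other readers, well shapes, flocculent strains or species. Thin inocula remain normal for well-agitated cultures, and static plates may not suit assays that need oxygenation.

On a new setup, pilot several densities around 0.01 in at least four wells each and inspect the well bottoms after a day, keeping the lowest density that gives both a lawn and overlapping curves. If you need a thin inoculum for an end-point assay, read the wells before and immediately after resuspending them, and rely on resuspension only if it brings the replicates into agreement.

When choosing an inoculum for an unshaken plate, don't go thin on the strength of counting statistics. Start at an OD600 of about 0.01 in 200 µL.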